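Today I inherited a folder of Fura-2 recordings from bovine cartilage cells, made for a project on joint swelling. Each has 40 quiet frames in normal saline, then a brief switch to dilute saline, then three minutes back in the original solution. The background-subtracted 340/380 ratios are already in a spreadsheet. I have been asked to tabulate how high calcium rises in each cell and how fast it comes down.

My instinct is to subtract the resting mean, but the two wavelengths can fade unequally, leaving drift that would bias both numbers. I'll first fit D(t) = a·exp(−bt), with b of either sign, to the cell-averaged ratio before the switch. I won't include the closing frames, where calcium may still be high, because I'd erase real signal. I'll extrapolate D and multiply every trace by D(0)/D(t), and only then subtract baselines and measure peaks and decays. If the extrapolation holds, cells that never responded should stay flat throughout.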